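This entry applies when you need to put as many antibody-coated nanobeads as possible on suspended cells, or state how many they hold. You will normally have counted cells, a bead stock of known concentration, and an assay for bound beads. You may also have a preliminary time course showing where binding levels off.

1. Suspend a million cells per tube in 100 µL of cold PBS/BSA, which limits sticking, and add 70,000–200,000 beads per cell.
2. Incubate for 30 minutes at 4°C to limit internalisation, mixing every 10 minutes.
3. Spin at 300 × g for 10 minutes, discard the supernatant, and repeat with fresh beads. **This step matters most.** One incubation can level off at half capacity with about 95% of beads unbound, possibly because the good binders are spent. Prolonging it is unlikely to help.
4. Collect tubes after each of one to five rounds, wash twice to remove free beads, and assay. Capacity is where the count stops growing, and three rounds often suffice. Matching a packing estimate proves little, because such estimates vary severalfold.
5. Carry antigen-negative cells throughout, because background accumulates.
6. Include one incubation matched for total dose and time, because evidence that rounds outperform a large dose is thin.

Skip the extra rounds for routine separations that already recover enough cells.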